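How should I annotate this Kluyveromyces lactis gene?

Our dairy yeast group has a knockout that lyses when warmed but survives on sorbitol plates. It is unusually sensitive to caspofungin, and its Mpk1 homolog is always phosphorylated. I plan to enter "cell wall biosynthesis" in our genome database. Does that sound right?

Enter "constitutive wall stress" for now. Excess glycerol can produce all three symptoms by raising pressure inside a reinforced wall. Compare Zymolyase lysis rates with the parent, including enzyme-free controls, and measure intracellular glycerol without stress. Then block glycerol synthesis by deleting every GPD1/GPD2 counterpart, and retest the phenotypes. Slow digestion, high glycerol and rescue together favor a pressure problem, while fast digestion, normal glycerol and no rescue favor your annotation. The evidence for this alternative comes from one S. cerevisiae background, so let these tests decide whether it applies to your species.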